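Live imaging can create an arrest after chromosome transfer into immature oocytes

When manipulated oocytes stall during time-lapse imaging, it is natural to compare them with identically filmed shams and blame the manipulation. Yet mouse germinal-vesicle (GV) oocytes fused with a metaphase II spindle-chromosome complex show an anaphase failure that appears only when they are imaged. With H2B-mCherry and eGFP-CENPC as reporters, and 26 confocal sections taken 2.0 μm apart every 15 minutes, their chromosomes align on one spindle, but most cells fail to enter anaphase. Filmed shams, fused with cytoplasm alone, often fail too.

The arrest depends on the imaging procedure, and the transfer alone is not enough to cause it. Which part of the procedure is responsible isn't established. Extra chromosomes may make GV oocytes more sensitive to imaging, although imaging could instead harm all fused GV oocytes about equally. Filmed shams cancel out imaging stress only if both groups are equally sensitive, so don't assume that identical filming excludes an artifact.

Score division without imaging before attributing an arrest to the manipulation, especially if the filmed controls also progress poorly. In these GV transfers, omitting imaging removes the block, and it is the place to start in similar systems.

Leave some reporter-injected manipulated and sham oocytes in the incubator, and score them at the same time as their filmed siblings. Polar body extrusion works as a readout, with chromosome spreads to confirm segregation. Claim sensitization only if filming lowers division clearly more in manipulated cells than in shams across batches.

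If the arrest proves imaging-dependent and you need movies, first try less light or better chamber conditions, and check that division recovers. Even arrested cells show how chromosomes orient: most transferred dyads on the spindle are bi-oriented.

The problem does not affect every host stage. Filmed metaphase I oocytes given the same kind of complex divide well and on time, like their controls, so filming with matched controls remains reasonable there. Filmed, activated metaphase II oocytes given a metaphase I complex segregate at about the control rate, with a modest delay, although about a third fail in both groups. Whether the artifact extends to other manipulations, cell types, species or imaging setups isn't established, so don't assume that they are safe.

When an arrest has appeared only in movies, describe it as a failure under live imaging. Attribute it to the manipulation itself only to the extent that the deficit relative to shams persists in cells that were never filmed.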